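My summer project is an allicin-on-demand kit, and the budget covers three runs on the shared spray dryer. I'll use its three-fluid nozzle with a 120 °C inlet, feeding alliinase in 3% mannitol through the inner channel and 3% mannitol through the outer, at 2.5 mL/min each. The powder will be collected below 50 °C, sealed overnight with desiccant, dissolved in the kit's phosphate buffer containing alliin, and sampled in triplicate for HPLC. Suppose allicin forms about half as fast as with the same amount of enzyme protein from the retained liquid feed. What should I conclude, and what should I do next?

A factor of two makes us suspect dilution, since the outer stream doubles the mannitol per unit of enzyme. But we matched enzyme protein, so provided that was measured in the dissolved powder, neither dilution nor poor collection explains it. Allicin instability is also unlikely, because it forms only after dissolution, in the same buffer for both samples. A twofold gap far exceeds ordinary HPLC scatter, though our triplicates describe just one drying run.

Should we blame the 120 °C inlet? Evaporation holds wet droplets near 40 °C, they dry in tens of milliseconds, and the powder is collected below 50 °C. Some damage in the collector is possible, but a cooler inlet seems a weak bet for one of two remaining runs, especially with 5 mL of water to remove each minute.

Could the enzyme unfold at the droplet surface? In a 10 µm droplet, protein needs around half a second to diffuse from centre to edge, so the outer stream should offer some shelter, although mixing during atomisation could defeat it. Mannitol covers that distance ten times faster, about as fast as the droplet dries, so the enzyme meets the carrier from both channels.

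That carrier is our strongest suspect. Mannitol readily crystallises during drying or overnight, excluding the protein just when it needs something to replace its water. A sugar that stays glassy should protect it better, but changing only the inner feed would leave half the solids as mannitol. We cannot prove this mechanism from one rate.

We conclude that about half the specific activity survived processing and storage, with the cause still open. We spend run two on 3% trehalose in both channels, keeping everything else fixed and comparing initial rates with its own retained feed. If retention clearly improves, run three repeats it. Otherwise, we use that run for the mannitol recipe with twice the enzyme, which should restore the rate our kit needs.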